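Why would estimates of one thing disagree when every fit looks respectable?

I've been reading about dating a species' spread from DNA differences. The standard model permits a single burst of expansion. Given evidence of two, it settles on whichever dominates the sample, often passing its test, and populations with the same past end up with conflicting dates.

Then there's tracing smoke to its origins by chemical markers. Strike gas burning from the candidates and garbage fires can gain a much larger share, while the fit hardly notices. The probable explanation is that the remaining candidates have to supply the markers in which gas is rich.

Each model has too few slots, and the available ones take the overflow.

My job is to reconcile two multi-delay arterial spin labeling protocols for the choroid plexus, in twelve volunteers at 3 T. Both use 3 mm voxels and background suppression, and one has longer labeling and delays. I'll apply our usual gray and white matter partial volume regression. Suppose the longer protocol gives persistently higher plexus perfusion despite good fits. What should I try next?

My regression has no slot for cerebrospinal fluid (CSF), the equivalent of the second expansion or the gas. Label enters CSF and decays slowly there, so longer timings leave more for the plexus coefficient to swallow. Both protocols would overestimate, the longer one more, and I might wrongly blame the sequence.

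I'll add CSF before changing any acquisition settings, and keep it as my default. Leaving it out is worth about 10% in cortex and 30% in plexus, rising toward 40% with long timings. I'll subtract the fitted arterial signal, solve for three compartments in 5×5 kernels at each delay, and refit perfusion from the gray matter term. If this is the explanation, the gap should narrow. Unlike a restored pollution source, though, my new term isn't worth interpreting: arteries crossing the fluid contaminate it, so it can't tell me about blood–CSF exchange.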